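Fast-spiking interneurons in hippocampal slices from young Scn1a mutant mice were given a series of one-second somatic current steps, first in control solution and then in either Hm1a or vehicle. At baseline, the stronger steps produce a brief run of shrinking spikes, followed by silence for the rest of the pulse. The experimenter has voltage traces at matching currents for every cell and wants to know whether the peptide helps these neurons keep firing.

A spike train during a current step arises from repeated cycles of sodium channel opening, inactivation and recovery. If too few channels are available for each new cycle, spikes shrink and eventually stop. A cell firing at a mean rate f until failure at time t gives approximately N = f × min(t, T) spikes in a step of duration T.

When a cell fires throughout the step, N is simply fT. An activator can leave f unchanged while making synaptic input much more effective, probably through dendritic amplification that somatic injection bypasses. Detecting that effect calls for a fixed synaptic stimulus, set beforehand to about 50% spike probability.

These cells, however, fall silent before the pulse ends. Their count is therefore ft, and postponing failure raises it directly. The step exposes the very defect the experimenter hopes to correct, so ordinary spike counting is appropriate.

1. Confirm that resting voltage and access resistance stayed stable, since a deteriorating recording can also shorten a train.
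2. Choose one spike detection criterion and use it throughout, so that shrinking events are treated consistently.
3. Count spikes at each current before and after treatment, and plot count against current.
4. Over the currents that caused failure at baseline, calculate ΔN = N(after) − N(before), and average it within each cell.
5. Measure the time of the last spike as well. Because N depends on both f and t, this distinguishes longer firing from faster firing.
6. Compare the changes in Hm1a with those in vehicle over the same interval, accounting for cells that came from the same mouse.

Higher counts and later final spikes, beyond any vehicle drift, support the conclusion that Hm1a improves sustained firing. They do not measure how much NaV1.1 the cells contain. The traces already collected are the right data for the question.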